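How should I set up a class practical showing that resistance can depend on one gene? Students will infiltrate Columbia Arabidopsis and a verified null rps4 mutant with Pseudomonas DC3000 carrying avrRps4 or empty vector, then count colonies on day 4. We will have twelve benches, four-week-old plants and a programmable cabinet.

**Best answer:** A leaky allele is the usual worry, but yours is a verified null. Think instead about removing one component and scoring only the end result. Anything else that achieves that result will make the component seem unnecessary. Yeast unable to divide their mitochondria, for example, still keep protein aggregates out of their buds, because the resulting mitochondrial nets trap them.

Your equivalent of the nets is backup resistance, so students could conclude that RPS4 does nothing. That backup happens to be sensitive to warmth. The mutant can match wild type at 22°C yet be fully susceptible at 24°C, partly because Columbia's SNC1 compensates when cooler.

Grow and infect at 24°C, measured at leaf height, and avoid 28°C, where wild type fails too. Results differ between labs, so rehearse at both 22°C and 24°C, and use the setting where only wild type is protected.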